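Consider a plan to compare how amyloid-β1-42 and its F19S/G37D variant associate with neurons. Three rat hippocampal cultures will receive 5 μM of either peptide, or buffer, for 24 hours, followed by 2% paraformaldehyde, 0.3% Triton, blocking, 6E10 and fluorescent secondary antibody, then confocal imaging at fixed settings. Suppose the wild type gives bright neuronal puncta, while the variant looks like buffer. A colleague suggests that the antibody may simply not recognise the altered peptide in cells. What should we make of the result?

I first ask what the antibody needs. 6E10 binds roughly residues 3 to 8, well away from positions 19 and 37, so its epitope is intact. These substitutions should discourage aggregation, which would tend to leave the N-terminus accessible. Clustered wild-type peptide could stain more brightly, but outright failure to recognise the variant seems unlikely. The blocker and secondary have no evident reason to distinguish them, and 6E10 recognises endogenous rat sequence poorly.

Next I wonder about the fixative, Triton and washes. Paraformaldehyde reacts with the N-terminal amine and lysines 16 and 28, which both peptides retain, so it should not selectively mask the variant. Triton could extract a small soluble peptide more readily than an aggregate. To explain a blank image, though, it would have to remove nearly all of a substantial cell-associated pool, and peptide concentrated on surface proteins or in endosomes should be at least partly crosslinked. I could miss weakly bound or rapidly degraded monomer, but that is consistent with little stable accumulation.

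What about the tubes and coated coverslips? They would have to remove most of a 5 μM dose, and the more hydrophilic variant should generally be the less sticky peptide.

I would take the result as showing that the variant accumulates on or in neurons much less than wild type, probably because it assembles poorly, without claiming that it never binds or enters. A 6E10 dot blot of equal amounts of both peptides, with and without fixation, would be a quick check on the colleague's suggestion, and I expect both to be detected.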